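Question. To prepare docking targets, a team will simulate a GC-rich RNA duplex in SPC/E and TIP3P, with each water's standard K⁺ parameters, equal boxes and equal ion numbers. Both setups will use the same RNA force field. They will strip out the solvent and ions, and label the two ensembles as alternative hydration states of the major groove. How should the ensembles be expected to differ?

Model answer. The RNA force field is normally the largest concern, but it is common to both setups.

Less visibly, selecting one component also selects a second. Samples then bear the marks of both, even after both have been removed and only one is named on the label.

The SPC/E ensemble should be somewhat more inclined. Its potassium model binds more in the major groove and at phosphates, and limited evidence makes that the main cause. The supposed hydration states would thus largely reflect ion occupancy, and differences in docking would be misread.

Before labelling anything, the team should rerun each water with the opposite ion set, preserving boxes and ion numbers. Equal totals say little about binding, so they must count K⁺ within about 3.5 Å of the RNA before stripping it out. If these counts and the inclination, measured without two pairs at each end, follow the ion set, the labels should name the ion parameters too.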